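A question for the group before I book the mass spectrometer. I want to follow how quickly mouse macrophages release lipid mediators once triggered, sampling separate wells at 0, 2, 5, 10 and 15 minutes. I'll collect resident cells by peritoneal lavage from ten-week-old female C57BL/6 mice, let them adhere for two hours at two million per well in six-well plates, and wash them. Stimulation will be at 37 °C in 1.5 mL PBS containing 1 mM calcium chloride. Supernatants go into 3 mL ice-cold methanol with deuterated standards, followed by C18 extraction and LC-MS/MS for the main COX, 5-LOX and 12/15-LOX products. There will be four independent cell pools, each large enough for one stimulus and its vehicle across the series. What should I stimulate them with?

Your window does most of the choosing, because you need something that reaches all the cells at once and gives measurable products within two minutes. The obvious candidate is the calcium ionophore A23187, but with only one stimulus per pool it is worth asking whether another would serve you better.

LPS acts largely through priming and COX-2 induction over hours, and is a poor trigger for leukotrienes on its own. Zymosan is a good, more physiological stimulus for these cells, but the particles must settle and engage receptors, so your early points would partly measure delivery and much of the response could come after 15 minutes. ATP is fast, but its effect depends on receptor expression, desensitisation and breakdown, making it a less certain way to drive all three pathways. Added arachidonic acid would bypass the release of endogenous substrate, which is part of what you want to time.

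Is there anything in your setup that would defeat the ionophore? It needs extracellular calcium, and you have 1 mM. Albumin would bind it, but your buffer has none. Unprimed cells might seem short of enzymes, yet resident peritoneal macrophages already have COX-1, 5-LOX and abundant 12/15-LOX, along with plenty of esterified arachidonate. A calcium rise activates cytosolic phospholipase A2 and brings the lipoxygenases to membranes, so you should see products from all three routes. Toxicity and the lack of glucose would matter in a long incubation, but are much less troubling over 15 minutes at a modest dose, and your vehicle series covers release caused by washing and the buffer change.

The remaining objection is that an ionophore bypasses receptors, so the time course describes how quickly the cells make and release mediators after calcium enters. Since you are asking about speed once triggered, and have no particular receptor in mind, that suits your purpose.

Use A23187 at a typical concentration of about 2 µM, added in prewarmed buffer, with 0.1% DMSO in both the stimulated and vehicle wells. I am confident that it will give you a clear response within your sampling window.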